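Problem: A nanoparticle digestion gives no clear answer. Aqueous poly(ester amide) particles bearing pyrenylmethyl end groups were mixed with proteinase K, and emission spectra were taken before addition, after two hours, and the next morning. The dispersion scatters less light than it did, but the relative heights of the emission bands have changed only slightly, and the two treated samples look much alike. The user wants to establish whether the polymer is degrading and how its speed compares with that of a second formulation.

Likely cause: The expected fall in I_III/I_I does not occur in these particles. They start at a water-like value near 0.6, and degradation raises the ratio by only about a tenth. It can then partly fall back, so two similar readings may lie on opposite sides of a peak.

Remedy:

1. Use purified particles stabilized with poly(vinyl alcohol), as unstabilized dispersions can give irreproducible spectra.
2. Excite at 339 nm and scan 350–450 nm in fine steps, with excitation and emission bandwidths of 2.5 and 5 nm. Calculate R = I(387 nm)/I(376 nm), checking for small shifts in the band maxima.
3. Measure intact particles in replicate to obtain R(0). Take every reading at one temperature, since late values can depend on the protocol.
4. Establish each polymer's direction and range of response with 2 mM NaOH for 24 hours at 37 °C. Check that neither base nor enzyme shifts R immediately.
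5. Incubate about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, alongside an enzyme-free control. Read every few minutes initially, then regularly until R levels off. The peak may take one hour or many.
6. Plot ΔR = R(t) − R(0). A rise of several hundredths that is absent from the control indicates degradation. Three replicate standard deviations is a sensible but unvalidated cutoff.
7. Rank the formulations by time to the peak, with earlier meaning faster. Do not translate R into percent degraded. The later decline may reflect fragment aggregation and is not recovery.
8. Run dynamic light scattering in parallel at fixed detector settings. Expect a substantial count rate to remain at the peak, because degradation is unfinished. Distrust late size estimates, and confirm cleavage by mass spectrometry.

Limits: The evidence is narrow and comes from cuvette measurements. For plate readers, biological media, or less polar polymers, repeat the controls and verify even the direction of change.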